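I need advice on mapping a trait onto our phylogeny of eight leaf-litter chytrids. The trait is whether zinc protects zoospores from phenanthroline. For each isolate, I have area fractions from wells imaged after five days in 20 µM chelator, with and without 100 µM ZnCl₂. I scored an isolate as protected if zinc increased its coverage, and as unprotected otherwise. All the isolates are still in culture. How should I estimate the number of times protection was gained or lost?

Rescore the trait before reconstructing its history. Your unprotected category could mix isolates that die despite zinc with isolates that zinc keeps alive but unable to grow. Both leave nearly empty images, and confusing them could put false losses on your tree. To separate them, you must remove the treatment and see which ones resume development.

First, collect at least three independent harvests per isolate. Assign duplicate wells to vehicle, metal alone, chelator alone and both together, with metal present from the outset. Use 4, 20 and 100 µM phenanthroline, since the informative dose may differ among isolates. Keep 100 µM ZnCl₂ unless the metal controls suffer, in which case use less. Include 20 mM MgCl₂ and CaCl₂ as specificity comparisons.

Next, record coverage on day 5. Whatever you see, replace the liquid throughout the plate with medium lacking chelator and added metal, at 1 mL per well for 24-well plates. Take a check image for spore loss, and return unattached spores after gentle centrifugation. Record coverage again on day 9 using the same settings, giving slow isolates longer. Look for developing sporangia so that you do not count precipitate.

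Then subtract the chelator-only area fraction from the combined area fraction at each time. For each isolate, test these differences in a beta mixed model with metal, chelator, time and all interactions, treating wells within harvests as nested random effects. Apply a multiple-comparison correction.

Finally, map growth during exposure and protection revealed by recovery separately. Leave an isolate unresolved if both groups regrow equally, and retest with more chelator. Where neither regrows, retest with a milder or briefer treatment.

Delayed protection can be partial, and little is known about how widespread it is. Avoid labeling it a metalloprotease trait, since the metal might just tie up the chelator.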